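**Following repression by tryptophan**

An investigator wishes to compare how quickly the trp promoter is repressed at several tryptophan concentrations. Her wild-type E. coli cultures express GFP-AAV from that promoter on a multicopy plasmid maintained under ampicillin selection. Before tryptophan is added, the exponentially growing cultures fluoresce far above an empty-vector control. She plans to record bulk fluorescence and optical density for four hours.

The AAV degradation tag is a conventional compromise between brightness and response time. It becomes risky when a reporter is reduced to one chromosomal copy, where degradation can remove the entire detectable signal. Such reporters are better started with the milder ASV tag, particularly if they use the tag-sensitive protein mNeonGreen.

Here the reporter is GFP on a multicopy plasmid, the setting from which most published half-lives come. The investigator should keep AAV, since a weaker tag would only slow the response.

She adds tryptophan, retains an untreated culture, subtracts background and divides fluorescence by optical density. A decline relative to the untreated culture indicates repression, with a lag set by maturation, degradation and growth.

Reported turnover varies among laboratories, so routine calibration still applies. She treats sensitive cells with chloramphenicol and spectinomycin, alongside cells carrying an untagged version, and reads them every ten minutes for three hours. The time taken for the corrected tagged-to-untagged ratio to halve estimates her reporter's half-life.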